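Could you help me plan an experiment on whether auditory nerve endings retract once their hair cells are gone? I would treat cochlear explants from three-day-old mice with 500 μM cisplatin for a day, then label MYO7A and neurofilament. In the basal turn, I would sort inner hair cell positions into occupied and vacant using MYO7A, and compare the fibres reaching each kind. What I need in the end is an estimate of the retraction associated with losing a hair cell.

Your estimate depends on the vacant positions really being vacant, and most of them would not be. In neonatal mouse explants, this treatment leaves nearly all basal hair cells in place with barely detectable MYO7A. You would be attributing fibre changes to the loss of cells that are still there.

Classify the positions by structure. Add 0.25 μM phalloidin to the secondaries for 1–3 h, stain with Hoechst, and collect confocal stacks. Call a position occupied when phalloidin shows a hair cell with an intact nucleus, however dark its MYO7A. Do this along 100 μm of basal turn in at least four organs per condition, including untreated controls, before viewing the fibre channel.

Expect too few true vacancies at 500 μM for your comparison. Raising the dose is not the way to get them: real hair cell loss increases up to 250 μM and then nearly disappears at 500 μM. Lower doses also fade MYO7A before cells die, so the same classification applies there.

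Run the experiment at 250 μM, and compare fibres at structurally occupied and vacant positions within each explant.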